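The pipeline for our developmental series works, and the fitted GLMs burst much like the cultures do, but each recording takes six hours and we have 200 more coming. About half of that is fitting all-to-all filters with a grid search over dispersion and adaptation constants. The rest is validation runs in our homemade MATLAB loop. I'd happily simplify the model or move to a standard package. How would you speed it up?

I'd keep the model, replace the grid search and run recordings in parallel. Even unchanged, your 1,200 hours would take about two and a half days as 20 simultaneous cluster jobs. Profile one recording, then work in this order.

1. Estimate dispersion directly by alternating weight fits with a one-dimensional likelihood update. A few rounds usually suffice.

2. Replace the adaptation grid with three or four fixed exponentials, say 0.1, 0.5, 2 and 8 seconds, adjusted to span your previous best fits. Their weights then become ordinary regression coefficients.

3. Build the design matrix once, with four to six basis functions per filter. Fit electrodes independently, starting from the same culture's previous weights where available.

4. In the simulator, preallocate arrays, vectorise across electrodes and seeds, and update exponential terms recursively. If it's still slow, compile the time loop with MATLAB Coder.

5. Validate only the final fit, stopping at 100 to 200 bursts, with a time limit for quiet young cultures. Save longer runs for failures and a representative subset.

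If fitting still dominates, try self-history plus pooled population input, which suits questions about burst dynamics. Low-rank or sparse coupling is better if you care about how connectivity develops.

Be careful with standard packages, because many GLM simulators default to Poisson counts. Your fitted overdispersion may help bursts end by supplying occasional low counts, especially if your link saturates, so Poisson sampling with the same weights can lengthen them even when predicted means agree. Refitting as Poisson changes the couplings and may instead leave very few bursts. R's MASS::glm.nb estimates dispersion, and glmnet accepts a negative binomial family with fixed theta, but check that any replacement preserves your link, adaptation and sampling distribution. I'd keep your own simulator.

Before launching the batch, compare old and new pipelines on about six recordings spanning the ages. Judge them on freely simulated burst rate, duration and intervals as well as held-out likelihood. Then use one version for the whole series, including recordings already done, so a method change can't masquerade as development.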